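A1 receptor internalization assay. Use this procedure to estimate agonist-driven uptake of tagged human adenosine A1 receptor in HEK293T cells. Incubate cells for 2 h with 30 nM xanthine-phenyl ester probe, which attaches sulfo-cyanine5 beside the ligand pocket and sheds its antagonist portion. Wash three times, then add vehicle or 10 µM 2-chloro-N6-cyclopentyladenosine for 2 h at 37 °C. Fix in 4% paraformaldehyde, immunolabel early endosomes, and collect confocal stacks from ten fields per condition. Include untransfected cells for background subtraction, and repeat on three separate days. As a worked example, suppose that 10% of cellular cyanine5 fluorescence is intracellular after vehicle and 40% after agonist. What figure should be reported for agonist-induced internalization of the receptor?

The images report the location of cyanine5, so the calculation depends on the dye remaining with the receptor. Covalent attachment ensures that it travels with the protein and survives fixation. The sulfonated dye crosses membranes poorly, free probe is washed away before stimulation, and untransfected cells account for nonspecific labelling and uptake. Without agonist-driven internalization, both conditions should remain near 10% intracellular.

One concern is that dye beside the pocket, or retained antagonist fragment, could obstruct the agonist. The fragment binds reversibly, however, and has three washes and a further two hours in which to leave. The agonist is present at 10 µM, roughly a hundredfold or more above the concentrations needed for substantial binding, so a very large loss of affinity would be required to matter. Obstruction would also reduce the response rather than create one, and the rise to 40% shows that labelled receptors remain responsive.

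Another possibility is that agonist displaces unreacted probe from the surface, raising the intracellular percentage without moving any receptor. Starting with 10 units inside and 90 outside, the surface signal would have to fall to 15 units to give 40%. That means losing three quarters of all cellular fluorescence, which is unlikely after two hours of covalent labelling and washing, and would be obvious in the images. True uptake instead increases the absolute intracellular signal, with puncta overlapping early endosomes. That overlap need not be complete, since some receptor will have moved to later compartments.

The figure to report is 40% minus 10%, or 30 percentage points of labelled receptor internalized above vehicle after two hours of agonist, with both underlying values stated. This is net redistribution of the surface-labelled receptor at that time, including the effect of any recycling.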